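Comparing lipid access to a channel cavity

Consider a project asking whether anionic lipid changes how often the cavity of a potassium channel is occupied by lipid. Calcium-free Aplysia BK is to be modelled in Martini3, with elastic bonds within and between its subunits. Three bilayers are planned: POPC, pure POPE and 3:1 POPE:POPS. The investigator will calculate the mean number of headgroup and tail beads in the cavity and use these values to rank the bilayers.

Lipid counts in this model depend strongly on whether the cavity contains water. The pore usually dewets in atomistic simulations, yet remains hydrated in Martini3, where it holds at most about half the lipid of an atomistic tail block, chiefly as headgroups. While hydrated, it takes up more lipid from POPC than from the mixture. With water kept out, uptake climbs steeply and that gap all but closes. A ranking from ordinary solvation can thus be specific to the wet cavity.

Begin by setting water and lipid counts beside atomistic data for the same state. Where only the atomistic cavity dries, prepare every bilayer twice, varying nothing but pore hydration. Here that gives six conditions, with pure POPE helping to separate charge from the change of zwitterionic headgroup.

One workable way to dry the cavity is to remove its water and apply a repulsion to water beads, V = ½k(R − r)² for r < R and zero otherwise. The distance r is measured from the centre of a ring of pore-lining backbone beads. Take R = 1.1 nm initially, then adjust R and k so that drying is confined to the cavity. GROMACS provides this through a spherical flat-bottomed restraint with a negative radius and water reference coordinates at the centre. Because the sphere is stationary, restrain the backbone in all conditions (1000 kJ/mol/nm² in equilibration, 1 kJ/mol/nm² in production) and verify alignment.

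Simulate each condition for tens of microseconds, estimating errors across independent replicas. Tally water, headgroups, tails and distinct lipids in a cylinder fitted to the pore, for example 1 nm in radius and reaching 2 nm toward the cytoplasm from the innermost filter residue. One bead represents roughly four waters or four lipid heavy atoms.

Exclusion is the best bet for mimicking dewetting, but its artificial void may accept any lipid and conceal a real preference. Present two comparisons of the bilayers, one wet and one dry.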